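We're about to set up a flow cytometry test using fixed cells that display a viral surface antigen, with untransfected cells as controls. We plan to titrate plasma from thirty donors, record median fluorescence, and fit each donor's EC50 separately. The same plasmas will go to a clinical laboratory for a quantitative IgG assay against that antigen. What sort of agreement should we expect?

You will be comparing a measure of amount with a number that says only where a curve reaches half of its own height. Such numbers follow amount when adding more simply moves the curve sideways. If curves also grow taller, that part of the difference never reaches the result.

On antigen-coated beads, plasma plateaus can differ by orders of magnitude, and EC50 can correlate weakly or not at all with a quantitative assay. Nobody has established why the heights differ, so I can't say that cells will do the same. If they do, expect poor agreement, with dim-plateau donors overrated, and you might abandon a perfectly useful test.

Fluorescence near a donor's own plateau may still measure antibody level, so keep it in the analysis. Overlay the unscaled curves before fitting. If they share a top, EC50 is reasonable. If not, subtract the control-cell signal and calculate area over one common log-dilution range. Also try the log ratio of antigen-cell to control-cell signal at 1/100. Compare all three readouts with the clinical values by Spearman correlation, and choose on that basis.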